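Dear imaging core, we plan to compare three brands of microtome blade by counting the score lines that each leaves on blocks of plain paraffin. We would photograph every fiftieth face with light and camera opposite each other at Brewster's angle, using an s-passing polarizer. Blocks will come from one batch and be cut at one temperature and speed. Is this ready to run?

Differences in wax hardness could confound the comparison, but your shared batch and temperature take care of that.

Your setup favors the surface reflection, which can be troublesome when the information wanted lies in the material beneath the finish. With embedded brain, exact Brewster lighting yields strong knife marks and weak anatomy, probably because the reflection swamps light from the tissue. People imaging those blocks shift the lamp a few degrees to recover contrast, stopping before buried tissue appears.

That problem requires tissue whose contrast you need. Your blocks contain none, and the knife marks are your measurement, so their prominence helps you. Go ahead at the exact angle, about 57° from normal, with the polarizer as planned. Use the same lighting and exposure for all three brands, and count the lines in the unfiltered images.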